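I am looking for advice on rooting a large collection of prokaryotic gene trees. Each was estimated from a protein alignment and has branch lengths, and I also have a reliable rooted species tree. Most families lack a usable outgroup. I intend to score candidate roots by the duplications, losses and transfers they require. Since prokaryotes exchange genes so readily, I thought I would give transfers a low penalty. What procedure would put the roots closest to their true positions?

Trees like yours arise as genes descend with their hosts, duplicate, disappear and jump between lineages. Standard sequence models recover the branching pattern, with some error, but leave the root unspecified. Parsimonious reconciliation supplies one by choosing the position with the cheapest history.

It seems natural to charge little for a common event, but in simulated prokaryotic families that makes roots worse. Charging more for transfer makes them better, even when transfer is rampant or the gene trees contain errors.

First, replace the default loss/duplication/transfer costs of 1/2/3 with 1/2/5 for all reconciliation rooting. Five works, although it is not an established optimum.

Second, obtain roots by minimal ancestor deviation (MAD), which uses your branch lengths to find the position that departs least from a molecular clock. You need this alternative because heavy transfer pushes reconciliation roots toward the tips even at the higher cost.

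Third, choose by how eventful the families are. In simulations, tuned reconciliation beats MAD at around 0.05 transfers per sequence, even on error-rich trees. At around 0.1 it loses on reconstructed trees, and from around 0.2 it no longer wins even without tree error. Those are true simulated rates, with duplications and losses rising alongside, so do not apply them as cutoffs to the counts your software infers.

Fourth, if you are unsure where your collection falls, compare the two sets of roots for widely distributed families. Ask how often each recovers a trusted, reasonably balanced deepest species split that transfers rarely cross. Reconciliation roots near the tips, in families where MAD recovers the split, suggest that transfer is distorting your results.

With your reliable species tree and reconstructed gene trees, take reconciliation at 1/2/5 where events are few, and take MAD wherever transfer is moderate or heavy.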